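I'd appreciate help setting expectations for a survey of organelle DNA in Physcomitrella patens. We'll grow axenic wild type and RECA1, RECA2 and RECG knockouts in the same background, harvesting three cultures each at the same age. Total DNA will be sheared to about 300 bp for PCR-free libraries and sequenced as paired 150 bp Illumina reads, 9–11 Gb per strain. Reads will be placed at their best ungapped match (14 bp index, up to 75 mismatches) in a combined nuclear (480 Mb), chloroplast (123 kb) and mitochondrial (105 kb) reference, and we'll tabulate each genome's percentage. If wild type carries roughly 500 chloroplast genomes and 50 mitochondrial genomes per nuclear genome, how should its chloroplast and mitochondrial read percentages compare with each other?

Reads sample DNA by mass, so I need copy number multiplied by length. For each 480 Mb nuclear genome, there are 500 × 123 kb, or 61.5 Mb, of chloroplast DNA and 50 × 105 kb, or 5.25 Mb, of mitochondrial DNA. That totals about 547 Mb.

Now I follow an organelle DNA molecule to see whether it could be selectively lost. It stays in its organelle until harvest, then is released into the same lysate as everything else, with no organelle isolation during which it could leak away or be degraded. Once sheared to 300 bp, it behaves much the same whether it came from a circle or a branched molecule. A chloroplast fragment is more AT-rich, but it never goes through library PCR, the main source of composition bias. I'd expect any remaining difference in recovery to be small beside a twelvefold gap.

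Its read then meets the aligner, where allowing 75 mismatches makes me wonder about assignment to the wrong genome. But that is only a ceiling, and the best match wins. A typical read matches its true origin with zero to a few mismatches, whereas unrelated sequence differs at roughly 100 or more positions. Real ambiguity arises mainly where the nucleus contains nearly identical organelle insertions. To alter the comparison much, those would have to tie for the best match across a large share of one organelle genome, which is unlikely for scattered, mostly diverged fragments. Reads spanning indels or rearrangements should be a small minority in wild type, and axenic culture leaves little foreign DNA to be forced onto the reference.

I'd expect wild type to give about 11% chloroplast reads and about 1% mitochondrial reads, with about 88% nuclear. The chloroplast percentage should be roughly 12 times the mitochondrial one, slightly above the tenfold copy ratio because the chloroplast genome is longer.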